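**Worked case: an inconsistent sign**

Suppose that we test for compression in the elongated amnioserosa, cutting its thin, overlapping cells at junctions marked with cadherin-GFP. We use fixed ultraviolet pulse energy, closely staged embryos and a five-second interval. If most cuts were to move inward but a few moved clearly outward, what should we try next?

The shots are matched in everything visible, but their surroundings in depth are unrecorded. Apparently identical interventions can differ in what else they destroy, so variation in outcome need not reflect variation in the target.

The candidate here is the nucleus, which often lies under a junction. Nuclear hits correlate with outward movement in this tissue, although the mechanism is unknown. Accepting the exceptions would weaken the evidence for compression and imply a possibly fictitious group of tensed junctions.

Report such cuts as unexplained and possibly artefactual, then repeat with histone-RFP added. Using a stack taken just before firing, place some cuts over nuclei and others well clear. Reimage the nuclei, score damage blind to movement, and tabulate direction against hits. If hits account for the exceptions, outward cases should cluster among them. Only outward movement that survives sparing the nuclei warrants considering local tension.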